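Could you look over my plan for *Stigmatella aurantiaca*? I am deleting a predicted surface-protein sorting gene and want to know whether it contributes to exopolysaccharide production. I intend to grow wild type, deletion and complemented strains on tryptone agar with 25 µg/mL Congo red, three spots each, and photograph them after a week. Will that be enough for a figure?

I would build the figure around calcofluor white and trypan blue, with undyed plates alongside. In the related *Myxococcus xanthus*, your Congo red dose holds back the sorting mutant ΔmrtX more than its parent, although those other stains show no exopolysaccharide defect. A stunted spot can thus pass for a poor producer. Whether your deletion shares this sensitivity needs checking, and complementation won't tell you, since it could rescue dye tolerance as well.

1. Pour your medium with no dye, with 50 µg/mL calcofluor white and with 20 µg/mL trypan blue. Treat these *Myxococcus* doses as starting points.
2. Spot equal inocula, including a polysaccharide-negative control.
3. Before scoring anything, confirm that each strain grows about as well on dye as off it. These stains aren't guaranteed to be milder. If one inhibits, try less, accepting that contrast may fall.
4. Read calcofluor under ultraviolet light and trypan blue by color.

Report reduced exopolysaccharide if the deletion grows comparably, stains weakly and is rescued by complementation. If it stains like wild type, report no detectable defect.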